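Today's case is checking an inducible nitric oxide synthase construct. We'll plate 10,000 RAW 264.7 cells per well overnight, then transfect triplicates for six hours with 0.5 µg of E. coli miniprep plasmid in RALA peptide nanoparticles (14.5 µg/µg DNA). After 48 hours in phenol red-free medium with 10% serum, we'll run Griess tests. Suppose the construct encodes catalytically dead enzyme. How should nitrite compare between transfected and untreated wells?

At first sight, we would expect no difference, because a dead enzyme makes no nitric oxide and so adds no nitrite to the medium.

However, RAW 264.7 cells are macrophages with their own inducible nitric oxide synthase, which they switch on in response to bacterial products. An ordinary E. coli miniprep carries endotoxin, which activates TLR4. The plasmid also contains unmethylated CpG motifs, and RALA carries it into endosomes, where TLR9 detects them.

Is there enough stimulus to matter? Assuming roughly 100 to 200 µL per well, we are adding about 2.5 to 5 µg of DNA per mL. These cells respond to around a nanogram of endotoxin per mL, a level that miniprep DNA can readily supply at that dose. Six hours is long enough to start induction, and 48 hours lets nitrite accumulate into the micromolar range that the Griess test detects. The 7.25 µg of peptide per well might cost us some cells and blunt the rise, but the untreated wells receive neither stimulus and should stay near background.

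To isolate the construct's contribution, we would compare active, dead and empty plasmids, all prepared endotoxin-free and delivered identically, or use cells such as HEK293T that lack this response.

We should expect more nitrite in the transfected wells even with the dead construct, because the macrophages' own enzyme will be producing nitric oxide.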